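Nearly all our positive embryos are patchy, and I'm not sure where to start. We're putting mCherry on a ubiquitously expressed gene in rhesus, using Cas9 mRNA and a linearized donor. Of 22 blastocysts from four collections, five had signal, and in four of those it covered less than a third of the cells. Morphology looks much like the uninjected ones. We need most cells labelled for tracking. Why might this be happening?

The likeliest explanation is mosaicism from late integration. Cas9 mRNA must be translated before it cuts, and activity persists through cleavage, so insertion in one blastomere at the four- or eight-cell stage would give about the coverage you see. I'd consider the causes in this order.

1. Cutting starts too late. Switch to Cas9 protein complexed with synthetic guide, starting around 50 to 100 ng/µl protein with a slight molar excess of guide. Deliver it with the donor as pronuclei first appear, roughly 6 to 8 hours after ICSI. Injection at ICSI is the next option, although very early cutting can favour indels.

2. End joining uses up the targets first. If negative cells carry indels, faster cutting alone won't be enough. Put the donor into a pronucleus at about 5 to 10 ng/µl, and make sure the tagged allele cannot be recut. Brief inhibition of polymerase theta and DNA-PK may help, but test for toxicity and large deletions before using scarce embryos. To lower polymerase theta, add 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl each to the zygote mix. This can give more positive macaque embryos, but may not label more cells in each, so check coverage against control guides.

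3. The signal comes from unintegrated or randomly inserted donor. This matters mainly if your construct contains a promoter, including one within the 5' arm. A promoterless C-terminal design largely avoids it.

The quickest test uses any positive embryos you still have. Separate red and dark cells, amplify their genomes, and check both junctions and the untagged allele. Correct junctions confined to red cells confirm mosaicism. Intact targets in dark cells point to late or weak cutting, whereas indels point to competing repair. Red cells repeatedly lacking junctions suggest donor expression from elsewhere. If dark cells carry a correct insertion, stain for mCherry, since expression may simply be too weak to see.

For the next collection, I'd use pronuclear protein and donor, and score labelled cells against a nuclear stain. With five or six blastocysts per collection, stick to one condition. Uniform labelling may remain uncommon, so if you only need tracking for several days, injecting H2B-mCherry mRNA into zygotes will label nearly every cell, though it fades with time.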